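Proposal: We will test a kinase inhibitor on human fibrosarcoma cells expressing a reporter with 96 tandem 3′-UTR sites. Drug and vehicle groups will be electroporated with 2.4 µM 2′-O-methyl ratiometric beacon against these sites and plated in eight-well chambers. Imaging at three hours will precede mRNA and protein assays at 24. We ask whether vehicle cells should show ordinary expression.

Review: Many would fear antisense cleavage, but 2′-O-methyl probes do not recruit RNase H.

My concern is that even the controls have a reagent bound to working molecules, which can change their behaviour. Antibody used to label endothelial secretion traps the cargo, and with an actin drug it produces abnormal granule fusion that is blamed on the drug.

Your beacon occupies the antibody's position. Expect elevated vehicle values, probably from stabilised transcripts. The inhibitor's apparent effect might be distorted too.

Beacon doses of 1.6 µM and above raise mRNA and protein in these cells without improving detection. Titrate against single-molecule FISH and adopt the lowest plateau dose, around 0.4–0.8 µM. Test perturbation in its own experiment, electroporating drug and vehicle groups with and without beacon and assaying mRNA and protein at three and 24 hours.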